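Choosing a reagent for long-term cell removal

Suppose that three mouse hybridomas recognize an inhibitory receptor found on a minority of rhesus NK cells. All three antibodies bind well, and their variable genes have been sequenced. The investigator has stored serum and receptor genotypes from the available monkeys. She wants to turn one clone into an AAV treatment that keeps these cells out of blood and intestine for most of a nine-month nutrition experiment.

A reasonable choice is the clone nearest its own germline, with its variable domains left intact. Mouse origin alone does not condemn a vectored antibody. Pessimism comes largely from HIV antibodies, whose exceptional mutation load is associated with anti-drug responses. Acting on it by grafting frameworks or suppressing immunity may needlessly sacrifice affinity or alter NK biology.

Build a tagged rhesus IgG1-LS chimera, with three miR-142 target sites in the 3′ untranslated region to reduce expression in antigen-presenting cells. Test native and codon-optimized chains, retain the best-expressing pair, and recheck binding. Pilot it in AAV9-seronegative monkeys whose target allotypes are all recognized, dividing 3 × 10^12 genome copies/kg of AAV9 among six muscle sites. Give no immunosuppressants.

Provisionally, expect blood targets to almost vanish within two weeks and gut frequencies to drop roughly tenfold. A modest anti-drug response in the second month is compatible with lasting depletion. It becomes concerning when antibody levels crash and cells reappear. Experience is limited to one antibody in SIV-infected animals, so run the pilot for the full intended duration.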